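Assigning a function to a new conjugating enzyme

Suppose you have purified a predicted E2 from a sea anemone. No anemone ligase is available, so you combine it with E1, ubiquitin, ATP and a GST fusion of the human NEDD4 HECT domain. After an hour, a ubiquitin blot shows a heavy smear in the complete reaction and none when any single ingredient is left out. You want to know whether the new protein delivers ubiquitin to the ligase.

So far, you know only that conjugation requires the E2 preparation. Omission removes a protein's physical presence along with its chemistry, and a truncated HECT ligase can produce a smear with an E2 that cannot carry ubiquitin. Evidence for this is thin, so test your own pair.

First, incubate 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium buffer, without ligase or partners, for up to ten minutes at room temperature. A thioester runs about 8.5 kDa above the E2 on a nonreducing gel and vanishes on reduction.

Second, change the catalytic cysteine to alanine, confirm that the mutant folds but cannot be charged, and compare it with an equal concentration of wild type in the ligase reaction.

Infer transfer only if the thioester forms and the smear requires the cysteine. If both proteins give smears, the question remains open, so try shorter incubations or full-length ligase.

For Ubc13-type enzymes, run ligase reactions with and without the variant partner, and seek monoubiquitination and free chains before declaring inactivity.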